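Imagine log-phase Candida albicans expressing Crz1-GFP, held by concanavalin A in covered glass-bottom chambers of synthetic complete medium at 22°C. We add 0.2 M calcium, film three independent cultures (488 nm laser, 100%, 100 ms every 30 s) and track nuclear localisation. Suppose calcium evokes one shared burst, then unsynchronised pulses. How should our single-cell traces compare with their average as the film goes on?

Let's draw several cells' traces with their mean underneath. Calcium reaches them together, so the first peaks line up. Later, only a fraction are pulsing at any moment, and the mean becomes roughly baseline plus that fraction times the pulse height.

Now we ask what else the laser does. Blue light can stress yeast and drive Crz1 into the nucleus, and 100% doesn't tell us the irradiance. However, we illuminate for only 0.3% of the time, or 12 seconds per hour. To change our picture, light would have to cause sustained or steadily increasing localisation, which is unlikely to dominate over 0.2 M calcium. A matched film without calcium would check the attribution. Bleaching should mainly add noise if we use a nuclear-to-cytoplasmic ratio.

Could the chamber impose a shared drift? Concanavalin A binds wall mannan and might cause mild wall stress, but it is already there at baseline. The cover limits evaporation, and acidic synthetic medium at 22°C favours yeast cells over hyphae. Its phosphate and sulfate can precipitate some calcium, but there is too little of either to remove most of it. None of these should resynchronise the cells.

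So we expect the traces and their average to agree during the first burst and then part company. Individual cells keep making sharp, irregular pulses, while the average settles to a fairly smooth plateau, below the first peak and somewhat above baseline. That flattening reflects loss of synchrony while the cells continue to respond.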